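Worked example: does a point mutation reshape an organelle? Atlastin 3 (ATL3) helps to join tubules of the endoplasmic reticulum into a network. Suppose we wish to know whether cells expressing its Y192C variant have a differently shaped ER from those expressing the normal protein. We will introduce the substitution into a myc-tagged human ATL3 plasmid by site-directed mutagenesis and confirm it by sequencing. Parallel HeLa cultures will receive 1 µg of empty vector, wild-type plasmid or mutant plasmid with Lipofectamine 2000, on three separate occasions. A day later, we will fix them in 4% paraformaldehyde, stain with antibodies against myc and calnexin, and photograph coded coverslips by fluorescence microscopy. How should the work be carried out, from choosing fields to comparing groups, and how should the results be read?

Atlastins fuse tubules into three-way junctions, so a defective variant that interferes with the endogenous protein should reduce branching. ER tubules remodel over seconds to minutes, while expression builds over several hours, so one day allows ample time for a change.

Expression level is the first risk. One microgram is roughly 100 billion plasmid copies, offered to perhaps 300,000 cells in a six-well dish. The brightest cells may greatly exceed endogenous ATL3 levels, and excess wild-type protein can itself distort the ER. This would mislead mainly if the constructs were compared at different levels, which matching myc intensity prevents.

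Preservation and resolution also set limits. Paraformaldehyde can bead fine tubules, but warm fixative applied for about 15 minutes usually preserves a usable network, and the controls will reveal damage. Tubules are roughly 60 to 100 nm wide, against an optical resolution near 250 nm, so their width cannot be measured. Peripheral junctions lie roughly 1 to 3 µm apart and are readily resolved.

Choose fields in a preset pattern and select cells by myc staining before viewing calnexin, using a high-aperture oil objective and fixed, unsaturated exposures. Take roughly 30 to 50 well-spread interphase cells per condition per occasion, sampling empty-vector cells by position. Measure shape from calnexin, since myc reports only where ATL3 sits. Record peripheral junctions per unit area, tubule length between junctions and the fraction of cells with collapsed ER, then compare the three paired experiment means.

The design should answer the question. The likeliest result is a less branched network with longer tubules in Y192C cells, while moderate wild-type expressers resemble the empty-vector controls. A consistent difference at matched myc intensity shows that the variant alters ER shape when overexpressed in HeLa cells. Equal changes with both constructs would instead indicate an effect of excess ATL3.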